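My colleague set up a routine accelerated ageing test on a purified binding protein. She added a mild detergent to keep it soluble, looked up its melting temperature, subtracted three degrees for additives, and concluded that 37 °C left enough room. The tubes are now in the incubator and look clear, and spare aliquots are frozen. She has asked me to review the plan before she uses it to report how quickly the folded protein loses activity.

The three-degree allowance is the part I cannot approve. A detergent can improve solubility while favouring unfolding, probably by coating hydrophobic regions that are normally buried. The effect can consume her entire margin. Wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold melts around 49 °C without detergent but around 37 °C in 0.75% CHAPS, so its hold belongs near 25 °C.

She should not simply subtract twelve instead. That gap may partly reflect pH or salt, and experience elsewhere is inconsistent, with some proteins gaining stability in detergent. She needs to check her own, and I recommend this order of work.

First, trace the published value and see whether its construct and detergent concentration match hers.

Second, thaw a spare aliquot and collect tryptophan spectra between 20 and 95 °C in the complete formulation, with a detergent-free sample alongside. Calculate each spectrum's barycentric mean wavelength, Σ(wavelength × intensity)/Σ(intensity). Mark where the first transition begins and where it is steepest. The latter is Tm.

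Third, choose a temperature below the beginning of that transition, starting 10–12 °C under Tm. For a two-state protein with an illustrative unfolding enthalpy of 300 kJ/mol, a five-degree margin leaves about 13% unfolded, while ten degrees leaves about 2%. If 37 °C fails this requirement, she should restart with fresh tubes, because the present ones cannot be assumed to represent folded material.

Fourth, measure binding at the start and after one, three and seven days, relative to a −70 °C reference. A prompt loss is a reason to suspect the temperature. Preserved binding needs the melting curve to support it, since cooling can permit refolding.

Finally, she should take no reassurance from the clear tubes. Function can decline weeks before aggregates become visible, even by electron microscopy.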